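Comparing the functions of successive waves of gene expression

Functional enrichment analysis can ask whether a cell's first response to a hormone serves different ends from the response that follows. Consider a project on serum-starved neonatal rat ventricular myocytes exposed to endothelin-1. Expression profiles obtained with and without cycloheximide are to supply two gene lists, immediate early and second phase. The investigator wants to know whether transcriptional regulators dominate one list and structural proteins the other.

A transcript's sensitivity to cycloheximide depends on when it is measured. In these myocytes, a subset of induced RNAs is inhibited by 20–80% at 1 h and shows no clear inhibition at 2 h. Lists drawn from the later profile alone credit those genes, and their functions, to the first wave. No enrichment statistic repairs that assignment.

The lists should therefore rest on profiles from both 1 and 2 h, the latter capturing genes that rise only then. Each requires untreated, hormone-only, drug-only and combined cultures in three independent replicates.

Among hormone-induced genes, those raised more than twice as strongly by drug alone as by hormone are classed first, as immediate early. They are joined by genes inhibited less than 20% throughout induction. Inhibition above 80%, with no drug-only effect, marks a second phase gene. Inhibition of 20–80%, including that seen only at 1 h, marks a probable one.

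The investigator should run the enrichment on these three sets separately, keeping the genes that recover late out of the immediate early list.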